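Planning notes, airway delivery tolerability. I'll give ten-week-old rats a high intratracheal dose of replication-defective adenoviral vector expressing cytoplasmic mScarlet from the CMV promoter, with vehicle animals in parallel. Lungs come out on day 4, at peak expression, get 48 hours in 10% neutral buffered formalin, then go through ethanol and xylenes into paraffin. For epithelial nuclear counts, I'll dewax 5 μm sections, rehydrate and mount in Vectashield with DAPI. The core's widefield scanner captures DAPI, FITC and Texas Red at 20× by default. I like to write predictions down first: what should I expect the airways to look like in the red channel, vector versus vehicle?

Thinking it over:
My first instinct is that paraffin processing kills fluorescent proteins, but I should follow this one through the steps. A high adenoviral dose with CMV, harvested at peak, should leave transduced cells packed with mScarlet, and four days is ample for maturation. Entry through the apical airway surface is inefficient, so I will probably start with a mosaic of very bright cells among negative neighbours.

Two days in formalin will cost some brightness, although neutral buffer avoids acid quenching and crosslinking holds the soluble protein in place. Ethanol, xylenes and hot wax are the greater threat, because fluorescence needs a folded barrel around the chromophore. Still, the chromophore is covalently built in, fixation can restrain unfolding, and dimming from water loss can partly reverse. I am rehydrating into a glycerol-based mountant, with no boiling antigen retrieval or peroxide treatment. Even if most molecules are ruined, a small surviving fraction of such a large pool could be visible in a 5 μm section, although labs report mixed results on whether fluorescence survives paraffin processing.

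Would the scanner pick that up? mScarlet excites near 570 nm and emits near 595 nm, so Texas Red filters are an imperfect but workable match. Fixed lung also glows by itself, especially red cells, elastin and macrophages, and vector-induced inflammation could add autofluorescent cells and debris. That could make treated lungs brighter without any surviving reporter. However, those sources generally show in FITC too, whereas mScarlet should fill epithelial cell bodies selectively in red.

My written prediction is therefore that vector airways will show patchy red epithelial cells, singly and in short runs, dimmer than in frozen tissue but above background, probably with some alveolar cells as well. Vehicle airways will show only autofluorescence. I think this is more likely than not by a fair margin, with processing loss the main risk, so a dark section would not establish failed delivery. Before calling any red cell transduced, I will compare it with the FITC image the scanner already collects.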